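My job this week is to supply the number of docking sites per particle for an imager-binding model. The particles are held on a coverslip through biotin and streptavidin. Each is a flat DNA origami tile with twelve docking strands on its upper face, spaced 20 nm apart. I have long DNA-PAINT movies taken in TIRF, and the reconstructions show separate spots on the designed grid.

Normally I would count spots against the design, which fails when sites are unresolved, hidden or outside the illumination. On linker-saturated streptavidin beads, accessible sites can fall a thousandfold below capacity, and I would need whole-bead event counts and a kinetic simulation. But these are flat tiles with exposed, resolved sites, all within TIRF range. The streptavidin merely anchors them. I will count the spots on each tile as usual, expect twelve or slightly fewer because some strands are missing, and give the model that distribution.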